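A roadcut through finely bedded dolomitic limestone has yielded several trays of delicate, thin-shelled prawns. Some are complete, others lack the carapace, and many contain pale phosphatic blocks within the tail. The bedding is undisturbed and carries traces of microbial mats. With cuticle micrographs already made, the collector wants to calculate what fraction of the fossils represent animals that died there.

Counting every laminated cuticle as a death could inflate that fraction, as the origin of each fossil shows.

A dying prawn leaves cuticle and muscle. A moulting prawn lifts its carapace and departs with its muscle, leaving cuticle alone. Lamination distinguishes these remains only if resorption before moulting erases it. That may hold for thick-shelled lobsters, but prawn moults can retain even fine inner laminae, although the evidence is limited. Both routes can therefore produce the same micrograph, which cannot establish even a probable carcass.

Only death supplies muscle, so muscle means carcass. Decay can remove it, so absence means moult only where comparable fossils routinely preserve it and the body is well exposed. Both tissues glow, so verify absence with spectra from several spots, using 365 nm illumination and a 410 nm long-pass filter. Divide each spectrum by its maximum and compare with local muscle and cuticle. Given quiet water and rapid mat covering, losing only the carapace further supports moulting.

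The fraction among classified specimens is then carcasses / (carcasses + moults). Report the indeterminate count alongside it.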